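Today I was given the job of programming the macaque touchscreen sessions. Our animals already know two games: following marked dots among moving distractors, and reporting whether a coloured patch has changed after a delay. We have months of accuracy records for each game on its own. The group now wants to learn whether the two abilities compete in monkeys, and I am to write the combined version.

The easiest code would drop tracking into the colour delay. But a monkey could then favour the dots while the older colour memory decayed. I might see untouched tracking and wrongly call it independent. Matching difficulty or collecting the tracking touch first would not remove that imbalance.

So I need a common start and finish. I will display patches and target rings simultaneously, then remove the rings and whiten the patches during motion. When motion stops, the probe ring and test colours will appear together. Only then will a learned symbol request one answer, chosen randomly and rewarded equally for either game. Single-task blocks will look the same, with a signal for which set matters.

I will calibrate each game to about 70% correct, since spare capacity hides costs. For each animal and game, I will subtract dual-task log odds from single-task log odds, using ln[p/(1−p)].

This approach rests on a little human evidence, so I must pilot the timing and examine each animal separately. Even two clear costs could reflect competition at encoding.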